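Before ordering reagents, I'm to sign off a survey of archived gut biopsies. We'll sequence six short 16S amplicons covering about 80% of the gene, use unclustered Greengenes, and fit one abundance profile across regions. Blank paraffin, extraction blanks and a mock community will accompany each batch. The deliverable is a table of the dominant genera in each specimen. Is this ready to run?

Contamination is what everyone asks about with old blocks, and the blanks are there to reveal it.

I also notice that we're naming things from incomplete sequences, with a huge number of similar candidates. That fails when the candidates that must be told apart differ only in the missing portion. For exact 16S sequences it fails often: just 40% or so of Greengenes entries are unique with six regions, and 21% with V4.

Our table, though, stops at genus. Near-identical references generally belong to the same genus, so their abundance lands in the same row whichever of them is really present. Even one region is often enough at that rank, and we have six. The low rate of exact identification is no reason to change this design. I'll approve the order, fit the regions jointly and sum by genus as planned.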